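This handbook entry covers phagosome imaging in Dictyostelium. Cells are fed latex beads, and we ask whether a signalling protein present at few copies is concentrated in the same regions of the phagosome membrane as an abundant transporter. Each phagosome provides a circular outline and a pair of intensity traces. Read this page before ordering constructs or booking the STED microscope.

1. Tag the transporter with Halo and image it by STED. Halo usually labels more densely than SNAP, giving a better outline.
2. Tag the signalling protein with GFP and record it confocally first. In STED, scarce proteins become chance dots that show location but pull correlations towards zero.
3. Check registration, then correlate both intensities along the STED outline. Interpret the result at confocal resolution, because the GFP channel sets the limit.
4. Confirm usable profiles in your dimmest condition, because this recommendation rests only on observed signal quality.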